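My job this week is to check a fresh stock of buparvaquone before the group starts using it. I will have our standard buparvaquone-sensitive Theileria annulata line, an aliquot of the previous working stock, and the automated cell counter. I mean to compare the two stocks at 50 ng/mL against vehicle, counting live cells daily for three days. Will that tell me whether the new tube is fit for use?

Do I need to stain for parasites too? I would if I were deciding whether an unfamiliar compound was inactive. Some compounds take the parasite load down about as far as buparvaquone does and leave the leukocytes dividing at their usual pace, so a cell counter makes them look useless.

But the drug in this tube is buparvaquone itself, and the line is one we know responds to it. With that pairing, host growth and parasite load go down together. A good stock will show up in the cell counts, and microscopy would add work without changing my decision.

I will split one healthy culture into replicate wells at equal density, match the solvent across all three treatments, and plot live cells against time. The vehicle wells should expand, and the old stock should hold growth back. If either control misbehaves, I will start again with fresh cells. If only the new stock fails, I will remake it. If it suppresses growth as the old one does, I will aliquot it and release it to the group.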